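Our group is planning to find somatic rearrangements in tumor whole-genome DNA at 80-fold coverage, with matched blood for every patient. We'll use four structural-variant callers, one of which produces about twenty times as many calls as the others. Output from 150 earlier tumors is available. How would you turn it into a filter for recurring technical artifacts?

Inherited variants would be most people's first worry, but your matched blood handles those. I'd attend to the imbalance among your reporters. When unequal sources feed one counter, the mistakes of the busiest can pass for a property of the whole collection.

With RNA fusion callers, this can make a real driver look so common that it gets filtered out. I suspect your prolific DNA caller could do likewise, especially if you match events by gene or broad window. You would then reject a well-supported rearrangement because of unrelated noise in older tumors. Splitting each frequent event's count by caller will show whether that is a risk.

Build the filter so that every event, old or new, keeps its list of supporting callers, and require agreement before measuring recurrence. Try two of four, count only past patients who meet that threshold, and set the cutoff well above your commonest driver. Review separately any event class that few of your callers can detect. Since RNA settings may not transfer, tune both thresholds on confirmed rearrangements, holding each patient out of the table.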